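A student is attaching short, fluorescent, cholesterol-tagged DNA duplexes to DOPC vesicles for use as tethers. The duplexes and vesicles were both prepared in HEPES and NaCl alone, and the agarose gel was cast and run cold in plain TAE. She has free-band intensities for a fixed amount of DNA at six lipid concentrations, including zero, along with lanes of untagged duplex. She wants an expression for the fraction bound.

Most people would read band loss as binding, and here that is right. Intensity is proportional to free DNA, so I₀ = kT without lipid and I = k(T − B) with it, where T is total DNA and B is bound DNA. Dividing gives B/T = 1 − I/I₀.

This can overstate anchoring when magnesium bridges DNA to lipid headgroups, although laboratories report mixed results. Her samples, gel and running buffer contain no magnesium, so she can apply the formula directly, checking as usual that untagged duplex stays unshifted.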